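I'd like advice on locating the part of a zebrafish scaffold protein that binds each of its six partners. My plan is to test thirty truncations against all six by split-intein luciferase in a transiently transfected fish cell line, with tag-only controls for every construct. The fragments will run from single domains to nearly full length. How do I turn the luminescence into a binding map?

Truncations often express at very different levels, so your map will depend on how you estimate background. The customary divisor is B × P, the bait's tag-only signal times the prey's. In transient HEK 293T transfections it removes too much at the upper end, since ten times the product yields only about five times the background. Expect something similar in fish cells until you have checked. It could make an abundant fragment appear to have lost its binding site.

1. Alongside the panel, measure presumed non-binders, such as your fragments paired with unrelated proteins that have their own tag-only controls. Eighty in triplicate is a reasonable size, provided they cover the panel's spread of B × P.
2. From those pairs only, fit log₁₀(signal) = α + β·log₁₀(B × P). A slope near one would mean division is acceptable in your cells.
3. For every fragment and partner, subtract the predicted log signal from the measured one. A result of one means ten times background.

True binding can go undetected, so draw each site around the region shared by high-scoring fragments, and retest any boundary that rests on one low score.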